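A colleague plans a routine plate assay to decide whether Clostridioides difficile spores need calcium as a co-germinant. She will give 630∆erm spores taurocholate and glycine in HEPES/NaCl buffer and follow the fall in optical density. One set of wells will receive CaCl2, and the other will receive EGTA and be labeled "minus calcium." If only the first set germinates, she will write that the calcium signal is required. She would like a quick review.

That conclusion would mistake inhibition by a chelator for a missing signal. Under these conditions, spores germinate without added calcium, even when they lack their own calcium dipicolinate store, yet just 2–10 µM EGTA inhibits them. Chelation disrupts every calcium-dependent process, so it cannot isolate signaling. She should test store-free ∆dpaAB spores in ordinary buffer and label them "no added calcium." Separately, she should titrate EGTA to the lowest dose that largely blocks germination, then compare no addition, EGTA, equimolar CaCl2, and both. I recommend revising the plate accordingly.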